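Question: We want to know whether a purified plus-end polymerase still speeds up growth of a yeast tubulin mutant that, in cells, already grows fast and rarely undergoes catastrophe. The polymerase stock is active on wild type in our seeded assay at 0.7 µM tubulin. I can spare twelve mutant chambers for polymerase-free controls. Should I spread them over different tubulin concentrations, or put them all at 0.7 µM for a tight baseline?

Best answer: A dead polymerase is the obvious fear in such an experiment, but its activity on wild type disposes of that. The weak spot is staking everything on an operating point chosen for a different substrate. Seeds report growth only while the surrounding solution stays largely unassembled. The more readily a subunit polymerizes, the lower the concentration at which that may stop being true, and replication can't rescue a measurement made beyond it.

Your mutant shows two signs of favoring assembly. At 0.7 µM it may nucleate all over the chamber or give no seeded growth at all. If adding polymerase then changes nothing you can measure, you could wrongly call the mutant unresponsive.

Spread the chambers, and spread them mostly downward, because this kind of tubulin may have its whole usable range below the roughly 0.5 µM that wild type needs. Use six to step pure mutant from 0.9 to 0.1 µM, and the rest to fill in and repeat wherever growth is clean. Test the polymerase there. If wild type can't grow in that range, compare the proteins by their slopes of rate against concentration.

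If the first six all fail, redirect the others to 1:1 blends with wild type, totalling 0.5, 0.7 and 0.9 µM, alongside pure wild type at each total. Confirm that the largest wild-type share, 0.45 µM, doesn't grow by itself without polymerase. Blending has worked for just one mutant so far as I know, and it narrows your claim: any stimulation would belong to the blend, and might be acting through its wild-type half.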